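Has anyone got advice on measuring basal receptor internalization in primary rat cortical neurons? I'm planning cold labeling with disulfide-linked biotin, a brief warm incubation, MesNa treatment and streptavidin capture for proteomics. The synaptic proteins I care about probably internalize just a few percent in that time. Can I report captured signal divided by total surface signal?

That would overestimate uptake, because uncleaved surface biotin is captured too and can rival a few percent. Labs get different residuals, so measure yours in neurons stripped without warming and set it against uptake. If it is appreciable, mask the intact neurons with free streptavidin and wash extensively before lysis. The evidence comes from HeLa cells and doesn't establish that the mask survives extraction, so confirm that your cold signal drops while warm minus cold holds. Whether or not you mask, subtract peptide areas from identically processed, never-warmed neurons before dividing.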